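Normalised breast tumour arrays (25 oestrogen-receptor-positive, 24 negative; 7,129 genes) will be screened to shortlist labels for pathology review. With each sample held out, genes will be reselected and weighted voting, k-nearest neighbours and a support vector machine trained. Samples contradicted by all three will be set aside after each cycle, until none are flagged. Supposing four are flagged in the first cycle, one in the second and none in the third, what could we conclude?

Imagine that pathology review upheld all five labels, even though the screen had run cleanly. One explanation would be chance misclassification from a small training set containing some wrong labels. That would matter with a weak signal, but oestrogen receptor status is among the strongest expression divisions in breast cancer, involving hundreds of genes. Roughly five wrong labels among 49 would shrink the apparent class difference by about a fifth, leaving it readily learnable. You also reselect genes with each sample held out, so a sample cannot support its own label. Chance could account for a borderline flag, but is unlikely to account for the whole list.

The step that cross-validation cannot check is the move from an unexpected expression profile to an incorrect label. All three classifiers see the same array, so they could agree because a tumour is weakly receptor-positive with a basal-like profile, contains few tumour cells or was swapped during RNA preparation. This could well apply to some of your five. It would undermine automatic relabelling, but you are sending them for review, and these are cases that deserve it.

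You could conclude that five of the 49 samples, about 10%, have expression profiles at odds with their recorded status and form a sensible shortlist, probably enriched for real label problems. The first four are the more direct candidates. The fifth may have been masked by them, or may be a borderline case that moved when the training set changed. The empty third cycle means that none of the remaining 44 is unanimously contradicted, although a wrong label on an ambiguous profile could remain. Send all five for review of receptor staining, tumour content and sample identity, and let that decide which labels change.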